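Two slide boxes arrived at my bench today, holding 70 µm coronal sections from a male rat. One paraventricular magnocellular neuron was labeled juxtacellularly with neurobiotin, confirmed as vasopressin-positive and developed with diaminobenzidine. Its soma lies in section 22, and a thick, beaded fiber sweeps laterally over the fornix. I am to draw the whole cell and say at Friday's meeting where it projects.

That thick fiber tempts me to call everything else dendrite, which would conceal any further axons. This cell may have several, though I cannot assume so. I will number every outgrowth of the soma and proximal dendrites, checking sections 21 and 23 too, and trace each completely before deciding. A medial one might thread among the dendrites, then descend far beside the ventricle without tapering. If one disappears into the stria medullaris, I will check the habenula and mark any continuation as inferred. Independent axon-like processes, collaterals and uncertain beaded sprigs each get their own count.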